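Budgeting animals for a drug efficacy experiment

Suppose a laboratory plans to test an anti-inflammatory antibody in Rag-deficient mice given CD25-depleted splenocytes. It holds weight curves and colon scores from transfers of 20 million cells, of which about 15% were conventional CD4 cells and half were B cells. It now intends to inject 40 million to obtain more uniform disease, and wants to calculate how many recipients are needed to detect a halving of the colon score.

Base the calculation on 20 million cells, and inject that dose. Doubling may leave the controls healthy, with nothing for the antibody to improve at any sample size. Multiply viable cells by each subset's fraction: 40 million supplies about 6 million conventional CD4 cells. Together with B cells and residual CD25−Foxp3+ cells, that many can regenerate regulatory T cells, whereas 3 million generally cannot. High doses of purified CD4 cells lack this protection. Because the evidence is limited, verify any higher dose against the established one by day 28 histology before estimating power.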